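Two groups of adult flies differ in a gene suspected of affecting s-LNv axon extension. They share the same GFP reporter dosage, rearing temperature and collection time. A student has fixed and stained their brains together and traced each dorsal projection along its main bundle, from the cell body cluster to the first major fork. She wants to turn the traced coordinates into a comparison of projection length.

Both endpoints lie on the main projection. A living image comprises that scaffold, boutons and numerous thin filopodia. Fixation keeps the gross scaffold but loses filopodia, so counting those requires fresh, unfixed brains. Here, however, length is the sum of distances between successive points along the bundle:

L = Σ √(Δx² + Δy² + Δz²).

No term involves a filopodium, so their loss leaves L unaffected. Temperature and membrane reporters may influence remodelling, but conditions are matched. She should calculate L in micrometres from her existing traces, average within each brain and compare genotypes as usual.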